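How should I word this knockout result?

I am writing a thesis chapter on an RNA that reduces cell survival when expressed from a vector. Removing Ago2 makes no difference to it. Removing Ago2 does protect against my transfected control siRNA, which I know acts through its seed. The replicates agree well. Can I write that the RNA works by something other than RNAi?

For now, write, "Ago2 is not required in these cells, and RNAi has not been excluded." Your control shows that the knockout blocks a transfected RNA. Expressed shRNAs can go on working in such cells, so your transcript might too. Ago2 is the main slicer, but seed repression does not need slicing and can use its relatives.

To say more, build a scrambled hairpin and at least two shRNAs with known seed activity. Give them vectors, selection and timing like those of your RNA, and make sure they are expressed. Measure survival against the corresponding negative control separately in parental and knockout cells.

If the knockout protects against the shRNAs but not your RNA, you have a real argument against RNAi. If it protects against neither, the experiment cannot decide in either direction. You would then need another cell line or further Argonaute deletions, with the controls repeated and Ago4 measured.

Experience varies among labs, and nobody knows how widespread the mismatch is. Keep your siRNA on the same plates to check it yourself.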